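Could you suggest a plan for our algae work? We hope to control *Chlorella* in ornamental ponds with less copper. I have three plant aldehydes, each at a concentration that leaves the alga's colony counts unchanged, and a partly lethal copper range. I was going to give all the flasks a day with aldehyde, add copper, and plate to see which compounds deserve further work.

Add a second set of flasks that receives each aldehyde together with copper. A head start can make a useful aldehyde protective, while another may need that head start to sensitize. The evidence is limited and comes from bacteria, so let your alga settle it.

Start both sets together, each with untreated and single-agent controls, and plate a wide dilution range. At every copper dose, calculate log10(both agents / aldehyde alone) − log10(copper alone / untreated) separately for each set. Pursue any compound that is reproducibly negative on either schedule, and keep that timing in subsequent work.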